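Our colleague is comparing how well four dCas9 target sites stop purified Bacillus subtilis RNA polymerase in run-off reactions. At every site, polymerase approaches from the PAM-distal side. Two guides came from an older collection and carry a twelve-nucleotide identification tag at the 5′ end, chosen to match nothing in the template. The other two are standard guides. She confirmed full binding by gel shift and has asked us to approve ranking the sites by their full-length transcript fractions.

Remake the tagged guides without tags before ranking anything. Polymerase arriving this way displaces the guide from its 5′ end, and an unpaired tail raises read-through, probably by helping RNA peel from DNA. Two sites could therefore look unfairly weak, despite full initial binding. Extensions that strengthen the block bridge the bubble by pairing with the displaced DNA strand, which these tags cannot do. The tail effect has only slim support, from E. coli polymerase in vitro, so also run one spacer with and without its tag using her enzyme.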